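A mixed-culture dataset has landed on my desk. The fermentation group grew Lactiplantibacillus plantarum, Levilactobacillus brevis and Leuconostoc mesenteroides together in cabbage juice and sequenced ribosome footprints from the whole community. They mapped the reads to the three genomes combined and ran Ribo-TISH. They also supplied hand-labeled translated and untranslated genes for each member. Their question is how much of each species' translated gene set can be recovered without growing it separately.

I have to define "recovered" before comparing species. Pooling the cells doesn't change the fact that these are bacterial footprints, on which Ribo-TISH mostly calls small ORFs nested within genes. Weak triplet periodicity may be part of the reason. If I accept any overlap, I could overstate recovery by something like an order of magnitude.

Would insisting on the right stop help? No, because every in-frame internal start runs to that same stop. That is an argument from geometry, but I can check it here by comparing the lengths of stop-matched calls with those of their genes.

This is my order of work.

1. I'll make BED files of coding regions, splitting the labels by species and keeping contig names unique.
2. For each member, I'll run `bedtools intersect -u -s -f 0.7 -r -a member_translated.bed -b community_orfs.bed | wc -l`. A gene then counts once, and only when a single call on its strand covers 70% of it and is itself 70% covered. I'll divide by that member's translated total.
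3. I'll redo this at 0.01 and 0.9 and show all three figures, leading with 0.7. That value is just a working convention that forgives modest start errors.
4. I'll compare the figures. If they are close, the lengths are probably sound. If only the loose one is high, I'll pull up the genes that dropped out and look for fragments or calls spilling over from next door.
5. Since the group cares about proteins, I'll also report how many overlap matches share the stop, which checks frame.
6. I'll put the untranslated genes through the same test and give the unmatched fraction as specificity. Calls in unlabeled regions get no verdict.

Some internal calls could be real small ORFs. This scoring can't tell me that, so I'll suggest initiation-site profiling if they want to pursue them.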